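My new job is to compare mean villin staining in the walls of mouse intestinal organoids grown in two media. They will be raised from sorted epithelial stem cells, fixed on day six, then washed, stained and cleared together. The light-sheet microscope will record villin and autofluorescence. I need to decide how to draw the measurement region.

A much-washed intestinal wall, measured only at the end, makes me wonder about shed layers. When a loosely joined covering comes off, the surface underneath can be mistaken for the original. Cleared gut does this: outer muscle and myenteric plexus can vanish with hardly a trace, taking nerve signal along. That is why tyrosine hydroxylase measurements there need a 3D surface check for both plexuses, as well as removal of bright incoming axon bundles.

But that failure needs an outer coat to lose. Organoids grown from epithelial stem cells alone have a wall one cell thick, with no muscle, plexuses or mesenteric nerves. There is no deeper layer to impersonate a lost one, and a missing piece would simply be a hole.

I'll use the ordinary method, outlining the epithelium on autofluorescence in coded images, leaving out the lumen and obvious tears, and dividing summed villin signal by that volume.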